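Dear colleague,

It is easy to record from the glowing cells in a human neural graft and pronounce the whole graft immature. But some cells silence their fluorescent tag while becoming neurons in the mouse brain. They never meet the electrode, and might be the best connected of all.

It is just as easy to believe that a drug-triggered suicide gene has cleared a young zebrafish's digestive pancreas. During fast growth some cells survive, probably by turning the gene on after the drug has gone, and soon multiply. Each time, we mistake the cells our tool touches for the entire population. That brings me to your project.

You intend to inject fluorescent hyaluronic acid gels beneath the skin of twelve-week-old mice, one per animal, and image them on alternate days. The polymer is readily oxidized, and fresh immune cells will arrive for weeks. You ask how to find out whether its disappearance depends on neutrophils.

You will be offered a depleting antibody, and it too has an incomplete reach. Neutrophils inside the gel escape a blood count as dark neurons escape the electrode, and like the fish's survivors they can remain active. Probably a few make all the oxidant required. Your curves would nearly overlap, and you might spend a year pursuing other cells. The fish can simply be treated later, but your mice never stop making neutrophils.

Please don't call these cells dispensable until you have tested both their function and their return. Order gp91phox-deficient mice and controls of matching sex and background. With the phagocyte oxidative burst gone, expect gels that normally vanish in a month to remain at two. Then give normal mice irradiation and a stem cell transplant, collecting gels while the signal holds steady and as it falls, at around three weeks. If the fall accompanies neutrophil arrival, write that your results support a key role for functional neutrophils, and that macrophages may still contribute.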